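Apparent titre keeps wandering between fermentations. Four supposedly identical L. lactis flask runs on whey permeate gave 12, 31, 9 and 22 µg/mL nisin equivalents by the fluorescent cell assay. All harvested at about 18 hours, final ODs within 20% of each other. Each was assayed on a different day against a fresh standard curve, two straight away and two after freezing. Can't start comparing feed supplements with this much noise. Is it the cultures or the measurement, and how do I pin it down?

My bet is on the measurement and sample handling, although similar ODs don't guarantee similar titres. At present, culture, assay day and freezing are all confounded.

The likeliest culprit is the sensor cells changing from day to day. A fresh curve won't fully correct for that if the standards are in buffer and the samples in acidic whey, or if you read near the plateau. With a pHluorin sensor, acidic, lactate-rich samples may also skew the ratio either way at low dilutions, even in strong buffer. Next is recovery, since nisin binds to producer cells near pH 6 and is lost on plastic and in precipitates after thawing. Real differences come third, as titre can fall after growth stops.

You can separate these in about a week:

1. Assay any retained samples together on one plate. If they converge, the cultures are largely cleared.
2. Grow three flasks from one preculture, recording harvest pH. Adjust a sample of each whole broth to pH 2.5 with HCl, heat at 90 to 100 °C for five minutes, spin, and aliquot into low-binding tubes.
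3. Just before each assay, bring samples to the assay pH with NaOH. Run six to eight twofold dilutions in duplicate, using only responses between about 20 and 80%. Match the standards with identically treated nonproducer broth, include 0.01% Tween 80 throughout, and check that the assay buffer holds its pH. With pHluorin, also excite at 440 nm. Use only wells where that reading is below the mean of the 400 and 480 nm readings, since acid can erase both peaks.
4. On harvest day, compare fresh aliquots with ones frozen for an hour and thawed.
5. Assay frozen aliquots from all three flasks on three days, against single-use aliquots of one nisin stock.

If the same sample moves by more than about 20% between days, standardise the sensor's harvest OD, cell density and read time, or check by agar diffusion. If freezing matters, treat every sample alike. If flasks differ consistently, tighten the inoculum, permeate lot and starting pH, and sample every two hours to find the peak.

For the supplement trial, assay everything together with unsupplemented controls and a pooled reference sample on each plate. A CV near 15% in triplicate flasks is enough to start looking for 50% gains.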